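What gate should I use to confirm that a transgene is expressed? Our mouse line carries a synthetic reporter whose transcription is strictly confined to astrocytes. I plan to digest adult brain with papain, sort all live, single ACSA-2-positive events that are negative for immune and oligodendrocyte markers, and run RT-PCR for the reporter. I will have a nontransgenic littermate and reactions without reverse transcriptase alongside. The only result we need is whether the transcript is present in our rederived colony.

Collect the whole ACSA-2-positive population, as you planned, and read the reporter reaction against your two negative controls.

Gate width matters when pooled RNA is going to be read as an astrocyte expression profile. In sorts from papain-dissociated adult mouse brain, taking the intermediately stained events along with the bright ones raises both neuronal and endothelial markers, even after the usual exclusions and despite poor neuron survival. For that kind of work, you would keep only ACSA-2-high cells and check both marker sets.

Your target, however, is transcribed only in astrocytes. Neuronal and endothelial RNA cannot supply it, so their presence cannot turn a true no into a yes. You also aren't comparing expression levels, so a modest dilution by other RNA doesn't affect the claim you want to make.

A product of the expected size in the transgenic sample, absent from the littermate and from the reaction without reverse transcriptase, shows that the reporter is expressed. Narrowing the gate would add nothing to that conclusion, so go ahead with the broad one.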